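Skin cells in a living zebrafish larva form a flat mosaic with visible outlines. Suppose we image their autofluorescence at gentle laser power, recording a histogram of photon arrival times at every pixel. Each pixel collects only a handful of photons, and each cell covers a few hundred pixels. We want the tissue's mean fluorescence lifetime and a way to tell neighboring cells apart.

Expected counts follow h(t) ∝ a₁exp(−t/τ₁) + a₂exp(−t/τ₂), with a₁ + a₂ = 1. Small pixel kernels therefore catch few late photons, and their fits may underestimate the tail. Poisson counts add, so sum each cell's histograms and fit at least 300 photons by maximum likelihood. A better-sampled tail should lengthen τm = a₁τ₁ + a₂τ₂.

This explanation is unproven and reports vary, so measure the offset by fitting both ways.

Because fitted components still trade off, compare cells using fit-free phasors: (g, s) = Σh(t)(cos ωt, sin ωt)/Σh(t), where ω is 2π times the laser repetition rate.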